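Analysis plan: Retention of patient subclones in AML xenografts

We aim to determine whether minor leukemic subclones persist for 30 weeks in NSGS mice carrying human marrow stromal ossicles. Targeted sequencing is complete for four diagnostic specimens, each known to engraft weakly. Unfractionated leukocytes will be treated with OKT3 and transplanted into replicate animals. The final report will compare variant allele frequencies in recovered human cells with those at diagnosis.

Clonal comparison requires that mice survive long enough to grow leukemia, so we will transplant intravenously. After injection into an ossicle or bone, T cells can escape OKT3 and cause graft-versus-host disease first. They would also dilute leukemic variants in bulk human DNA, mimicking clone loss. Intravenous AML colonizes ossicles comparably without irradiation.

Once ossicles are 4–8 weeks old, cells will be incubated with 1 µg OKT3 per million for 15–30 minutes. Each mouse will receive 0.4–1.0 million without washing.

We will monitor weight and clinical signs and stain blood monthly. Human CD45-positive cells bearing CD33, CD34 or CD14 will define engraftment at 1% or more. The same threshold for CD3 will prompt closer welfare checks.

At 30 weeks or a humane endpoint, blasts will be sorted separately from each ossicle and from marrow, then sequenced against the input. Failed grafts will not count as clone loss.

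Because supporting data are limited and laboratories have had mixed outcomes, we will verify T-cell control in our first recipients before transplanting the others.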